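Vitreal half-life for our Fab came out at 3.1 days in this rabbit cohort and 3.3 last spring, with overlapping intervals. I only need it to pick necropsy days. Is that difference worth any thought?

No. A difference of about 6% is well within normal variation between rabbit cohorts, so use 3.2 days and keep last spring's schedule if it worked.

If you're starting afresh, days 1, 3, 7, 14 and 21 cover the curve well. About 1% of the starting concentration will remain on day 21, so just check that your assay can quantify that.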